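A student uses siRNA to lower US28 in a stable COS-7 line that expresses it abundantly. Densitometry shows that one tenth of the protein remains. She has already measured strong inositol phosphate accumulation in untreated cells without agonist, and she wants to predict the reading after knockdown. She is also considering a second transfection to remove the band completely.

**What should she do first?** She should plan for about half the signal, then check this rough estimate by measuring signaling across a wide range of protein levels.

**Why is 10% a poor prediction?** US28 behaves as though most of it is spare, even without ligand, probably because a little receptor nearly saturates the pathway. Proportional scaling can be fivefold too low.

**Would a vanished band mean that signaling has stopped?** No, receptor below the blot's detection limit can still signal strongly. Zero activity requires cells without the receptor gene.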